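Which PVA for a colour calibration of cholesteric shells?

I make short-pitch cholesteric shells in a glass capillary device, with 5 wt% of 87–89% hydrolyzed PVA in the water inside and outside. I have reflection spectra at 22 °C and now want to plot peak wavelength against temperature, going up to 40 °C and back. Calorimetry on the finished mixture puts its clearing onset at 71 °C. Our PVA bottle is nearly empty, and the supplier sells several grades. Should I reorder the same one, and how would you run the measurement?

Spectra like yours arise because PVA makes the liquid crystal lie tangentially at both water interfaces. The helices then point radially, and the top of each shell reflects a band of wavelengths set by the pitch. A good calibration needs both the shell and that alignment to last through the run.

The grade becomes a concern when shells are heated until isotropic. With 5 wt% of 80–89% hydrolyzed PVA, they can survive heating and then burst within seconds of turning cholesteric again. Such work calls for at least 98% hydrolysis. Partially hydrolyzed PVA also lets the anchoring turn toward normal, beginning roughly 1.5 K below clearing.

Your run peaks 31 K below the clearing onset, so it reaches neither event. Reorder your usual grade, which is more surface-active than the highly hydrolyzed ones, and proceed as follows.

1. Make the shells in the cholesteric phase, with 5 wt% PVA in both aqueous phases.
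2. Let them anneal in a closed vial at room temperature until their reflection is uniform.
3. Seal a small sample in a flat capillary to prevent evaporation, and count the intact shells.
4. Warm from 22 to 40 °C in steps of about 2 K. At each step, wait for the peak to stop moving, then record spectra from the centres of the same shells.
5. Repeat those steps on the way down, and count the shells again.
6. Plot heating and cooling separately. If the curves disagree, try longer holds before fitting the calibration.

If you later adjust the chiral dopant to shift the colour, measure the clearing onset again, since it depends on composition. For the present mixture, your standard recipe is the right choice.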